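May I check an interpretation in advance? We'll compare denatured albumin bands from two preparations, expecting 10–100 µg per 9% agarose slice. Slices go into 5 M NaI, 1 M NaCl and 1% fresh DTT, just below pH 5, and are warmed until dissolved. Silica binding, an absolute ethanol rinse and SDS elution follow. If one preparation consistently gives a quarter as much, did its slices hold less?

You're inferring what went in from what a surface gives back after heating, which misleads if much of it stays stuck. Protein melted in iodide can do that, possibly by oxidising into aggregates, so that a rich slice looks poor.

That heavy loss arises when the protein is heated without a reductant, even if one is supplied at elution. Your DTT is already in the mixture when warming begins. Under your conditions and loads, roughly three quarters or more typically comes back, and ordinary variation around that won't create a consistent fourfold gap.

So yes, you could conclude that those slices held less albumin. Run the procedure as written, load equal proportions of the eluates, and quantify them against your usual standards.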